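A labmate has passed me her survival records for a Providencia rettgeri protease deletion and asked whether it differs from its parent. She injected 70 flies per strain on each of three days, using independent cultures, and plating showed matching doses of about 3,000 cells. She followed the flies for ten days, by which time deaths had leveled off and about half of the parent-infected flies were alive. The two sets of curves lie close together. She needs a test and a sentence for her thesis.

Could the dose be hiding a defect? That happens when the parent kills every animal, so that a mildly weakened mutant may overwhelm them too. Here, half the flies survive the parent, so the assay is not saturated and a smaller inoculum is unlikely to help. I will use the records as they stand, run the usual log-rank test stratified by injection day, and report time to death and final survival. If the test agrees with the plots, she can write that no difference was detected after injection at this dose.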